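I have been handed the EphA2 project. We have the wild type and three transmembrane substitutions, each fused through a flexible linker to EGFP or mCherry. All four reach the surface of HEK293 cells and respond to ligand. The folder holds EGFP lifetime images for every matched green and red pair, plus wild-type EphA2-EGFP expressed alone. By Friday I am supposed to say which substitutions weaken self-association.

What would each mutant's lifetime be without mCherry? Nothing here tells me. A distant substitution can come with a baseline shift as large as the FRET effect, despite normal trafficking and signaling. Against wild type, a longer baseline would mimic weakened association. How often this happens is unknown, so I have to check.

I will book a new session and transfect all four variants twice, with and without their matching acceptor. Using amplitude-weighted membrane lifetimes at identical settings, I will calculate E = 1 − τ(with acceptor)/τ(alone) within each variant. The ranking waits until then.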